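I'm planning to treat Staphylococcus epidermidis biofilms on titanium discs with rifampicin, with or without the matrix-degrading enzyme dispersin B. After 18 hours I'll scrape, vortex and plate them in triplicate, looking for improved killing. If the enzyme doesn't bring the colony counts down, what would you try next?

Your treatment may change how many cells make up each thing you count. Anything stuck together scores once, so regrouping can imitate a change in survival. Some sanitizers look too effective because they clump bacterial viruses, and a whole clump leaves just one clear patch on a bacterial lawn.

You could have the reverse, with loosened clusters giving more colonies per survivor and hiding a kill. That probably happens with DNase I and S. aureus, though for your pairing it is only a suspicion.

So don't read flat counts as failure yet. Add vehicle and enzyme-only discs, watching for a rise with enzyme alone, and put every suspension under the microscope. If cluster sizes differ, wash away the rifampicin and try mild sonication on all arms, at a setting that spares dispersed cells. Compare again when counts plateau and sizes agree.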